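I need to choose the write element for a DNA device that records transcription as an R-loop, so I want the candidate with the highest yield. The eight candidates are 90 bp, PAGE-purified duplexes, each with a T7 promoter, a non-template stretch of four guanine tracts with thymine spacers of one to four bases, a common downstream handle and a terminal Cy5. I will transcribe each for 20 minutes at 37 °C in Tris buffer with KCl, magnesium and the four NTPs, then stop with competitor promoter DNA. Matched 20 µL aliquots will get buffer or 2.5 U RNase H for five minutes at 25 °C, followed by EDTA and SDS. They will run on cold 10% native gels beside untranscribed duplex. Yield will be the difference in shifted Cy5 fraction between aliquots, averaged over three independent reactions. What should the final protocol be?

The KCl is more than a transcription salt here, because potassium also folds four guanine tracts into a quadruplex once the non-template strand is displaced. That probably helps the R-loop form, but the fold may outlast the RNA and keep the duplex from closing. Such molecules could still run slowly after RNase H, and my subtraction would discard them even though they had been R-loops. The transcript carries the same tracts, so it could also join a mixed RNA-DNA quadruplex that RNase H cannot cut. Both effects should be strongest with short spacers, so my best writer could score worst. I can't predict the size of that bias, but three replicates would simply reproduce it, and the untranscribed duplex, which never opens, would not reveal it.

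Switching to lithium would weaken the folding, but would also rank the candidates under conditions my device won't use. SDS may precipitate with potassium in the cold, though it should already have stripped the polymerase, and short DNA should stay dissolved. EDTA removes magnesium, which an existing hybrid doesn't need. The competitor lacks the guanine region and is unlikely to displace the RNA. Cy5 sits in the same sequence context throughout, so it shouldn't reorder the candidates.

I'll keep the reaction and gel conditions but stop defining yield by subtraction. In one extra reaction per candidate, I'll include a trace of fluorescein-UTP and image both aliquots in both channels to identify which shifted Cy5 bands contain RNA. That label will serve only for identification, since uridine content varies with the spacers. What would it mean if a band kept its RNA after digestion? It might lack a hybrid, but it might equally be an R-loop that five minutes at 25 °C failed to clear. I haven't shown that digestion goes to completion, and a stable fold could plausibly slow it. Excluding such bands would bring back the very bias against short spacers that I am trying to remove.

Resistance may differ between enzymes and laboratories, so I'll check mine by taking the labelled reactions through digestion time courses at 25 and 37 °C. Beside them I'll run an RNA-free quadruplex marker, made by slowly cooling the DNA from 95 °C in 100 mM KCl and 40% PEG-200, so that folded DNA alone isn't counted.

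Yield will be the summed Cy5 signal of the RNA-containing shifted bands divided by total lane Cy5 in the undigested aliquot. I'll choose the highest mean across the three reactions and report each band's RNase H resistance separately.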